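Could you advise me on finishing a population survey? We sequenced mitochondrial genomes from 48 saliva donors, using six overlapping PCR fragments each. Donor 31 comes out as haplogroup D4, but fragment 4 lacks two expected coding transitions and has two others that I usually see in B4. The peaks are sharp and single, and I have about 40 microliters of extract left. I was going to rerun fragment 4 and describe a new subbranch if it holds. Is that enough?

No, you also need fresh evidence from the D4 side. Donor 31 could be B4, with five fragments from another person, and your rerun would then reproduce perfectly. A stray fragment 4 is more likely, but your test must be able to detect either error.

1. Tabulate every difference from the reference, marking what D4 fails to explain and which of its markers are absent.

2. Compare those positions with B4 and with your other donors. Since mtDNA does not recombine, a B4 stretch bounded by fragment 4's ends suggests a handling error.

3. Score the conflicts against each haplogroup, omitting private variants. Use 3 for coding transversions or indels, 2 for ordinary coding transitions, 1 for coding hotspots or ordinary control-region changes, 0.5 for control-region hotspots, and 0 for unstable control-region repeat lengths. Take the smaller sum. Follow up from 3, and treat 6 as strong evidence of a mosaic. If your four sites are ordinary transitions that all fit B4, they give 8 against D4, which is your score unless the total against B4 is lower. A small score would not rule out a swap, especially between similar lineages.

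4. Spend your extract on both sides of the disagreement. Amplify and sequence all of fragment 4, including the overlaps, and at least one other fragment at sites separating D4 from B4. Check all six if the DNA will stretch. Do not reuse earlier products, because they would give you the same mistake again.

5. Haplogroup the new fragments one at a time. If all are D4, replace fragment 4 in full. If fragment 4 holds and the others become B4, resequence the donor completely. If both haplogroups persist, investigate a contaminated extract or nuclear copies. Consider a new subbranch only if both sides reproduce and a single lineage with private changes explains them.

6. Review the finished genome for expected markers and matching raw reads across overlaps. Editing just four positions could conceal a larger exchange. Then search the other 47 genomes for the source, particularly any nearly identical to this one, and check it for the reverse swap.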